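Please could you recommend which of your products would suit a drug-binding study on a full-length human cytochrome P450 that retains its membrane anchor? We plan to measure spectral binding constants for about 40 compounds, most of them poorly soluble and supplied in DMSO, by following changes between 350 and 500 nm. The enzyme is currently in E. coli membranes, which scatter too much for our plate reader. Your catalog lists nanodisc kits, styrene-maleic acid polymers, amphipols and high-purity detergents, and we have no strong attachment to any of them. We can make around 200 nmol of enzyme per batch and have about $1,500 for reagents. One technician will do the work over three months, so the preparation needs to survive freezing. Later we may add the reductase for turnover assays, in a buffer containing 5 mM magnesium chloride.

I recommend our nanodisc kit, using MSP1D1 scaffold protein with POPC, plus sodium cholate and a detergent for the initial purification. Nanodiscs are well established for human P450s, scatter little, freeze well and tolerate 5 mM magnesium. If adding reductase is likely, choose the larger MSP1E3D1 from the start.

Solubilize the membranes in about 1% CHAPS or cholate with 20% glycerol, and purify the enzyme first. Assemble at roughly one P450 per ten scaffold proteins, with about 65 POPC per MSP1D1 or 120 to 130 per MSP1E3D1. Remove detergent with adsorbent beads, then run gel filtration. Scaffold will be your main cost: 50 nmol of enzyme needs about 12 to 16 mg, so get a quote for that amount before committing your $1,500, and start with a 5 nmol pilot.

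At 1 µM in 200 µL, a twelve-well curve uses 2.4 nmol, or nearly 100 nmol for 40 compounds. Sequential additions to the same well cut that to 24 nmol in triplicate, about what a good 50 nmol assembly might yield. Check that your reader resolves the small changes with a known ligand. Keep DMSO at or below 1%, and subtract matched titrations of empty discs. Hold the lipid concentration constant, because hydrophobic drugs partition into it, and fit tight binders with the quadratic equation.

Flash-freeze single-use aliquots in 10 to 20% glycerol and store at −80 °C. Compare the reduced CO spectrum and one binding constant before and after thawing, watching for conversion to P420.

If scaffold costs too much, purified enzyme in dilute CHAPS or cholate is the cheapest fallback, although detergent can alter apparent affinities and turnover. I would skip standard styrene-maleic acid, which tends to precipitate around your magnesium concentration, and amphipols, which provide no bilayer for the reductase work.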